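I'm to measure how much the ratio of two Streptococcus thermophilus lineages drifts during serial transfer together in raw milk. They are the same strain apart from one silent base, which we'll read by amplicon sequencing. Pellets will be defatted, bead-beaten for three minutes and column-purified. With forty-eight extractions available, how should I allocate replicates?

I'm inferring proportions from cells that must first be broken, and any that resist will be undercounted. In milk, beating without prior enzymes can shortchange Streptococcus and Staphylococcus, probably because their walls survive. Reports are mixed, so for a genus survey I'd check.

But distorting a ratio requires its two members to open differently. Mine have the same wall and grow in the same tube. If half of one stays shut, so does half of the other, and the loss cancels.

I'll keep plain beating and spend nothing on lysis comparisons. Drift varies between cultures, so the extractions should go to twelve independent transfer series, each sampled at the start and at three later transfers.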